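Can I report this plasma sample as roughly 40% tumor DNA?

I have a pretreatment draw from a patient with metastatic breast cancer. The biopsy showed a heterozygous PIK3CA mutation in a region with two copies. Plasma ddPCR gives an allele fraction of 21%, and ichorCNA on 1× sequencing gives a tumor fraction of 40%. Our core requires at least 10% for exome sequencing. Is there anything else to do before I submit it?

Mutation PCR measures one locus, whereas ichorCNA measures shifts in read depth across the genome, and those shifts become hard to separate from noise when tumor DNA is scarce. Trouble therefore comes when PCR finds little or nothing. The locus may be underreporting the tumor, or an estimate of a few percent may just be the pipeline's floor. Telling these apart takes held-out healthy samples and known low-burden controls.

Your allele fraction is 21%, so neither concern applies. The mutation was plainly detected, and the implied burden is far above the plateau of about 5% that some labs encounter.

Use the usual calculation. For a heterozygous mutation at a diploid locus, tumor fraction is about twice the allele fraction, so 2 × 21% gives 42%. That agrees well with 40%. Make your routine checks of droplet separation and the fitted copy number plot, report approximately 40%, and submit the sample. You do not need a background calibration to make this decision.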